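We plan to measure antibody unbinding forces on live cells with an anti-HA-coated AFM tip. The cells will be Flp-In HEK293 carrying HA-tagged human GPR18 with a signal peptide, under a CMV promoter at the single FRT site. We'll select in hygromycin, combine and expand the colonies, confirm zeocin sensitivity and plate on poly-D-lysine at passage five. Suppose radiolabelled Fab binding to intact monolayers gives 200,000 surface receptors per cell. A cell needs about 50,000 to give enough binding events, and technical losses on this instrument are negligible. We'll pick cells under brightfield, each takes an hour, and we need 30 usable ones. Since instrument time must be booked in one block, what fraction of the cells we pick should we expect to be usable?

The Fab measurement gives an average of four times your threshold. If the cells form one reasonably narrow population, nearly all will qualify. But half the cells carrying 400,000 receptors and half carrying none would give the same average, and brightfield cannot distinguish them.

The Fab is monovalent, so it should not cluster receptors and drive their uptake. Poly-D-lysine can add background sticking, but is unlikely to decide which cells express. Pooling colonies usually mixes integration sites, which the single FRT site largely prevents.

Now consider what selection guarantees. Zeocin sensitivity shows that the intended site was disrupted. Hygromycin resistance is driven by the SV40 promoter at that site, whereas your receptor depends on a separate CMV promoter. A cell can therefore turn CMV down and still pass both tests. Identical integration does not ensure identical expression.

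That would matter little with a harmless protein, but GPR18 is more than a handle for your tip. It is a receptor that can traffic and may signal without added ligand, and the signal peptide pushes more of it through the secretory pathway. Continuous production could slow growth, while internalization widens the differences in surface display.

Expansion then becomes a competition favouring cells that express less. Passage five sounds early, but growing colonies from single cells and expanding them takes perhaps twenty generations, with expression switched on throughout. I therefore expect a substantial weak or negative population alongside strong expressers that hold up the average.

I would plan on about half the picked cells being usable, which means about 60 instrument hours for 30 cells. Before booking, stain intact cells from the pool for surface HA and use calibrated flow cytometry to count the fraction above 50,000. I am moderately confident that assuming nearly every cell works would leave you short, but much less sure of the exact fraction, which the average alone cannot establish.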